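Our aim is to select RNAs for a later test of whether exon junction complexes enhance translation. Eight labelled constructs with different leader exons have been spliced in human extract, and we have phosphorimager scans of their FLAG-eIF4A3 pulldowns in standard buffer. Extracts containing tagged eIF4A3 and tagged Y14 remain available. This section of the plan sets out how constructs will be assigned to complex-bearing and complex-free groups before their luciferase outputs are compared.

RNA reaches these beads either inside a locked eIF4A3–MAGOH–Y14 clamp or within splicing machinery that has only recruited eIF4A3. The existing scans can include both, risking misassigned constructs and a blurred translation comparison.

We will therefore repeat the pulldowns with and without 1% Empigen BB, present from binding through the last wash, omitting crosslinking. The detergent releases loosely recruited eIF4A3 but preserves the clamp, including indirectly bound Y14. Constructs enter the complex-bearing group when both baits recover their spliced mRNA above tag-only background in Empigen. Assignments will be fixed before examining luciferase output.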